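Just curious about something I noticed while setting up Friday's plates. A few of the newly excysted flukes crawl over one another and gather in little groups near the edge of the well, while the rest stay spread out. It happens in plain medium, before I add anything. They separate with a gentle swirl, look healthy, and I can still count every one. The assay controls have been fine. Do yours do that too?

I don't have cultures of my own, but that sounds like ordinary behaviour for newly excysted flukes. They crawl and grip with their suckers, readily using each other as a surface, and the wall of the well tends to collect them. Swirling or moving the plate can also bring a few together, while others simply never meet a neighbour.

Since yours separate easily, look healthy and give good controls, there's nothing to fix. Carry on with Friday's plates as usual. If a group makes scoring awkward, give every plate the same gentle swirl and a minute to settle somewhere warm, as the disturbance can briefly change how much they move.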